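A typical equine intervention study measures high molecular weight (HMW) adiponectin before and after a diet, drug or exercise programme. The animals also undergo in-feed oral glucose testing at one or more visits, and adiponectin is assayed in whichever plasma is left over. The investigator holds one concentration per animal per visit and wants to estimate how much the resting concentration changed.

Write each measurement as M = R + G, where R is the resting concentration and G is the increase caused by the glucose meal. Before feeding, G is zero. At two hours, it is typically 20 to 50% of R, although total adiponectin appears unchanged.

Between visits, M₂ − M₁ = (R₂ − R₁) + (G₂ − G₁). Simple subtraction therefore mixes the wanted change with a meal effect. Because G varies widely between animals, no fixed correction removes it.

Instead, make both G terms zero. At every visit, withhold hay and concentrates for at least three hours and draw HMW adiponectin before offering glucose.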